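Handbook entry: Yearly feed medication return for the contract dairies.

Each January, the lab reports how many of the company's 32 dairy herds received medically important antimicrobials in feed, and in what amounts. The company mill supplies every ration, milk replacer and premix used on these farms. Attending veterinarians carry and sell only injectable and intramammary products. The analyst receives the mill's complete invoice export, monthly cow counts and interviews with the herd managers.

1. Note the supply route, because it determines which records you need. Where veterinarians sell premixes, invoices and interviews can miss the same herds, and veterinary prescriptions and sales must be collected. Our veterinarians sell nothing for feed or milk, so the mill export covers the supply and the usual records are sufficient.
2. Mark every invoice line containing an antimicrobial. Keep ionophores apart from medically important drugs, since their bulk would hide the smaller quantities.
3. Compare the marked herds with the interviews, and settle discrepancies with the manager. This catches deliveries booked to the wrong farm and feed that was bought but never fed.
4. Multiply kilograms delivered by concentration in mg/kg and divide by 1000. This gives grams of active drug, so feeds of different strengths can be added together.
5. Prorate deliveries that span the year's boundaries and divide by cow-years, so that herds of different sizes are comparable.
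6. Report the count and amounts as they stand. No allowance for veterinary sales is needed, because every in-feed product passes through the mill.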